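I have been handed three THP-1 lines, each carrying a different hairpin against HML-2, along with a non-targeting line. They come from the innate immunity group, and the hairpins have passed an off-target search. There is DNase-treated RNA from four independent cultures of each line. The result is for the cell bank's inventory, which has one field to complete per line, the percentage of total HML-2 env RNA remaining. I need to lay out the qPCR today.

Knocking down one endogenous retrovirus family can lower others that have no match to the hairpin. The evidence is limited, but one possible route is that less retroviral double-stranded RNA means less interferon or NF-κB signaling, and so less transcription from other retroviral promoters. This matters when someone credits a phenotype to the targeted family. For that purpose I would measure about five other expressed families, distant ones included, before naming a cause.

Here, though, the inventory asks only how much env RNA remains. No phenotype is being assigned to anything. If another family had fallen too, the number in that field would be just as correct, so the ordinary knockdown measurement is enough.

First, I will confirm that the env primers give the expected product and amplify with an efficiency close to 100%, as the reference assays should. The field asks for total env RNA, so I can use random-primed cDNA, which represents both strands.

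Second, I will reverse transcribe equal amounts of RNA from every culture and run env beside two stable reference genes. Each sample gets a no-reverse-transcriptase control, because HML-2 has many genomic copies and leftover DNA would make the knockdown look weaker. Each assay also gets a water blank.

Third, I will average the technical wells and subtract the mean reference Ct from the env Ct to get ΔCt for each culture. Subtracting the non-targeting line's mean ΔCt from each hairpin line's mean gives ΔΔCt. The percentage remaining is 100 × 2^(−ΔΔCt), so a shift of one cycle would mean that half is left.

Finally, I will calculate a 95% confidence interval on the ΔΔCt scale from the independent cultures and convert its limits in the same way. I will enter each line's percentage with its interval, and that completes the job.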